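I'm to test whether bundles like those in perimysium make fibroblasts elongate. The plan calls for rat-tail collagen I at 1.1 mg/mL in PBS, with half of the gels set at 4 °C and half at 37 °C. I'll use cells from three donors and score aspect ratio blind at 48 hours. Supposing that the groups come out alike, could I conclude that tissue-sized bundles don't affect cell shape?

I'd be using a preparation condition as a proxy for the structure that it's meant to produce. A null result covers only the range actually presented, and a self-assembling material can shift with conditions while remaining well short of its natural counterpart.

My proxy is temperature. Cold should coarsen the mesh, but perimysial fibers are more than 1 µm across and can run past 60 µm. If cells respond only near that scale, both groups could look alike, and I'd dismiss bundles without having offered any.

So I need a stronger contrast. For this collagen, crowding with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy yields long, thick bundles beyond what chilling achieves. Bigger PEG would narrow my contrast, since at equal occupancy the fibers get shorter and thinner, possibly from the higher viscosity. Uncrowded gels lie at the finest extreme.

I'll mix neutralized 2.25 mg/mL collagen 1:1 with about 400 mg/mL of 8 kDa PEG, give it an hour at 37 °C, and wash twice in PBS. The fine control will get 400 Da PEG at matched osmotic pressure. I'll measure stiffness, because bundled gels can be around five times stiffer, and confirm fiber dimensions against stained tissue before scoring any cells.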